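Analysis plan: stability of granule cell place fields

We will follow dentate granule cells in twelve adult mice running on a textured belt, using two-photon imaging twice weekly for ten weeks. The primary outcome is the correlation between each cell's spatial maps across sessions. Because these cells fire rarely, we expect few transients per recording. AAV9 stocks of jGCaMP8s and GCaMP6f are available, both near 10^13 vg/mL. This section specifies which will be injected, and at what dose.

The natural first choice is undiluted jGCaMP8s, to catch every spike. However, strongly expressing it or GCaMP6s in granule cells can provoke generalized seizures around weeks 6–8, in the middle of our measurements. We will therefore use GCaMP6f, which seldom does so, and accept losing small transients. The dose will be the lowest that gives usable traces in a ten-week pilot with implants. Since the supporting evidence is slim, pilot mice and GFP controls will undergo 24–48 hours of video, EEG and EMG weekly. Affected mice will be reported and analyzed separately.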